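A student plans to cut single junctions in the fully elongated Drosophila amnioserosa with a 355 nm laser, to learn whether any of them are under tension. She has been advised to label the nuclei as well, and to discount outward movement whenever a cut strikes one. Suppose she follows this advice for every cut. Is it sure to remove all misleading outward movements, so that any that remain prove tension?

No. The precaution removes a recognised source of ambiguity and should be routine, but it does not certify every remaining cut.

Tensed structures recoil from a wound, whereas compressed surroundings move into it. In the stage 10–11 amnioserosa, neighbouring junctions usually move toward a cut within about five seconds. Occasionally they move away, and this outward movement goes with cutting the nucleus underneath. The link is an observed correlation, without a deliberate comparison behind it. Damage to the nucleus may drive the movement, or a junction lying over a bulging nucleus may really be stretched. In neither case does the cut report cleanly on the junction.

Careful aim is not enough. Many of these nuclei reach beneath neighbouring cells, and the laser can damage material above and below its focus. With junctions alone labelled, a nuclear hit followed by outward movement looks like ordinary recoil.

The procedure is as follows.

1. Image a nuclear marker, such as Histone-RFP, together with a junction marker, such as DE-cad-GFP.
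2. Collect z-stacks at 0.3 µm steps, deep enough to include the nuclei.
3. Record whether each cut strikes a nucleus. This step matters most, and it comes before any interpretation.
4. Compare projections from 0.8 s before and 4.8 s after the cut to find the direction of movement.
5. Measure uncut tissue over the same interval to establish drift.
6. Cut germband junctions as a reference for true recoil.

The student should expect mostly inward movement, which keeps its usual meaning. Any outward movement with the nucleus intact is not explained by a hit, and she should assess it against the drift control and the germband reference. She should list outward movements that follow nuclear hits separately and leave all of them out of her evidence for junctional tension.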